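When is a low dose too high? I read that delivering a mutant gene to newborn mice, at doses modest for gene delivery, causes dozens of brain vessel lesions where a few are wanted. The usual scale probably misleads because it was set for reaching many cells. Expectations retain their original setting.

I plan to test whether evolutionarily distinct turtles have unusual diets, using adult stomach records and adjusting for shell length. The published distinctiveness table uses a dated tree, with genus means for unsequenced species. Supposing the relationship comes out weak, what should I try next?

Part of my predictor was set by different cases, and transplanted numbers pull newcomers toward the original group. Sequenced turtles supply my customary dose, and unsequenced ones, probably unlike them, receive it. Genus means erase differences among their recipients and can average about 40% high, which might blur a real relationship.

Before gathering more diets, I'll stop treating imputed scores as equivalent to tree-derived ones, which can remain sound. Other labs' findings are mixed, so this needs testing. I'll sample complete dated trees, keeping the molecular topology and restricting missing species to their genera. After taking median fair-proportion scores, I'll calculate median log(old/new) for each group. Inflation should show as a positive value for the imputed group. Then I'll refit using the new scores.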